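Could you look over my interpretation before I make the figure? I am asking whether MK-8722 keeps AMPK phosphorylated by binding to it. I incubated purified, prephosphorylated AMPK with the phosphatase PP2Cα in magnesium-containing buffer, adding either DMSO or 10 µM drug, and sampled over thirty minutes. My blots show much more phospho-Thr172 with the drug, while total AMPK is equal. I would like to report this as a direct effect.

Your reading is sound, and you can keep the concentration. A strong Thr172 signal at 10 µM would concern me in living cells, where that much MK-8722 can slow respiration, raise AMP and stimulate AMPK indirectly. Your reaction consists of purified proteins in buffer. It has no mitochondria to inhibit, so energy stress cannot explain the difference. Protection of Thr172 from phosphatases is a recognised action of these activators.

Finish it as an ordinary protection assay:

1. Repeat the time course in independent reactions, with DMSO matched throughout.
2. Include a tube without phosphatase to show that the phosphorylation is otherwise stable.
3. Run the usual check that the compound does not inhibit PP2Cα on an unrelated substrate.
4. Quantify unsaturated bands, divide phospho-Thr172 by total AMPK, and express each ratio relative to time zero.
5. Plot the decay with and without drug, and compare the rates.

With those routine controls in place, report that MK-8722 directly protects AMPK from dephosphorylation under your assay conditions.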